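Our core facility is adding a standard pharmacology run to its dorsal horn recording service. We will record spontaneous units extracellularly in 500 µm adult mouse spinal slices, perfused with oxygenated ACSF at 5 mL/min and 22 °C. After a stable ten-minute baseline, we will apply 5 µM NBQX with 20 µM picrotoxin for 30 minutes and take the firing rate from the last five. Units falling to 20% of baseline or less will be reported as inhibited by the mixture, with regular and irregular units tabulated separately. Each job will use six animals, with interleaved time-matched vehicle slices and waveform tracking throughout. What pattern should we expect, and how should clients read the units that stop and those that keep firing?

You should probably see irregular units inhibited more often than regular ones. Irregular firing tends to depend on synaptic input, much of it through the AMPA receptors that NBQX blocks, whereas clock-like firing is more often generated intrinsically. Some units may accelerate as picrotoxin reduces GABA-A inhibition. I am fairly confident of that direction, but not of the proportions.

A unit could falsely appear resistant if the drugs never reached it. However, you will pass 125 mL before the measurement window opens, far more than an ordinary dead volume, and neither compound should be lost substantially to tubing. Diffusion into a 500 µm slice takes time, but 25 minutes should suffice at usual recording depths. Picrotoxin can hydrolyse in ACSF, though that is mainly a risk for solutions left standing for long periods. Conversely, rundown or electrode drift could mimic inhibition, and your vehicle slices and waveform tracking already address those.

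Released transmitter still has other places to act. Glutamate can reach NMDA and metabotropic receptors, while most glycinergic and peptide signalling remains, and 20 µM picrotoxin may leave some GABA-A current. Continued firing therefore does not prove that a cell is a pacemaker. Likewise, a silenced unit may have lost drive from several synapses upstream. Neither possibility undermines your label, which claims only inhibition by the mixture.

Run the protocol as proposed. Clients should read units that stop, beyond the frequency seen with vehicle across the six animals, as depending on transmission sensitive to the mixture, most plausibly AMPA-mediated excitation. Those that stay above 20% of baseline did not meet the inhibition criterion at 22 °C, and the source of their remaining activity stays open.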